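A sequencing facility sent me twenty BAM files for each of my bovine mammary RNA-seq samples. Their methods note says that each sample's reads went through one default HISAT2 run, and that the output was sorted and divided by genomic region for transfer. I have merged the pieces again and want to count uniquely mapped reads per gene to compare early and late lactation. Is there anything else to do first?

Files like yours are made by cutting up a finished alignment, so every read's placements were settled before the pieces existed. Had twenty HISAT2 processes each aligned a share of the reads, each would have learned fewer splice sites, and some multimapped reads could have appeared unique. Your facility used one run per sample, so that concern does not apply.

Confirm that mapped totals match the facility's, with no records lost or duplicated at region boundaries. Then count alignments tagged `NH:i:1` and compare the lactation stages as usual.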